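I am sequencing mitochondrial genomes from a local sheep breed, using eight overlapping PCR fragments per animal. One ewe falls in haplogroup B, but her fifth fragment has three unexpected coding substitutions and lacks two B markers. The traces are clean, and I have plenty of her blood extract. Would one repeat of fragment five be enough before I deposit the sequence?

Mitochondrial DNA does not recombine, so disagreement confined to one fragment suggests mixed-up samples. Usually that fragment is the intruder, but it could be your ewe's only contribution. It would then repeat perfectly while the other seven remained wrong.

From her original extract, re-amplify and sequence all of fragment five, including overlaps, plus at least one other fragment covering lineage-distinguishing sites. Classify each separately. If both read B, replace fragment five entirely. If five reproduces and the other changes, resequence her whole genome. If two lineages persist, investigate contamination or nuclear copies.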